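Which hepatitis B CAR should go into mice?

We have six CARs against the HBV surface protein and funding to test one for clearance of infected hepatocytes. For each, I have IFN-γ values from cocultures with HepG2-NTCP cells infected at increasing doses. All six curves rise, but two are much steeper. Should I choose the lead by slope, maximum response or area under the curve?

Best answer: Before ranking anything, test all six against titrated purified virions without hepatocytes, including irrelevant CAR and non-transduced controls. Test HBV subviral particles too, since they also carry surface protein. A response specific to a candidate shows that free particles activate it.

Higher infection doses supply more particles, so all three of your metrics could reward the best particle detector, whereas clearance calls for recognising hepatocytes. Subtracting particle-only values won't rescue the ranking, as responses may not add. Confirm accessible antigen on unpermeabilised infected cells, then choose your lead by specific lysis of those cells.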